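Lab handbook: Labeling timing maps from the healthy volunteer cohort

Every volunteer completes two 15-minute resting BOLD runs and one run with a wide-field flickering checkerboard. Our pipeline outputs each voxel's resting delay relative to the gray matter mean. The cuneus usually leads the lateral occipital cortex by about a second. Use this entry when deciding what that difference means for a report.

These delays most likely arise because regions respond hemodynamically at different speeds, with blood travel contributing less.

1. Cross-correlate checkerboard voxels with the activated region's mean, because peak shifts then show timing under a simultaneous trigger.
2. Center that map and correlate it with the resting map, since agreement shows that no traveling trigger is needed. Always check, as other labs' findings vary.
3. Subtract regional resting lags before claiming neural propagation. Global signal regression is insufficient, because network signals carry similar delays.
4. Write "most likely response timing," because lag alone cannot exclude arrival differences.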